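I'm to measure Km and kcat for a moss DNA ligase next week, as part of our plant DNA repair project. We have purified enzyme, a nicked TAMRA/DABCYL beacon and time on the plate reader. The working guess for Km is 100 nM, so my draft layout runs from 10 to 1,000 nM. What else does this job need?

My upper wells need attention. Beacon fluorescence can lag above roughly 300 nM, lowering apparent rates and dragging down both constants. Whether that happens with the moss enzyme is unknown, so I'll read every 5 seconds beside nicked and sealed standards.

Linear standards with no lag or downturn mean I keep everything. Otherwise, I'll measure early product (fraction ligated × substrate concentration) on a urea gel with quencher-free DNA. I'll consider inhibition only if those rates drop too. If they don't, I'll fit below the affected wells, starting from about 10–225 nM, and call the constants apparent.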